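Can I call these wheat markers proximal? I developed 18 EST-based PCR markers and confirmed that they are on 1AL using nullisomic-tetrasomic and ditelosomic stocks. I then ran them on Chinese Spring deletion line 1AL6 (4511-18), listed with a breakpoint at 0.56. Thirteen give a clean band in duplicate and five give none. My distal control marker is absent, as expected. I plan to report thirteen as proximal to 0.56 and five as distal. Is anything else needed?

**Best answer:** The five absences support a distal position, but record the thirteen as "1AL, bin unresolved". 1AL6 retains some markers that are missing from 1AL3, which breaks further out at 0.61. Its breakpoint describes the visible chromosome, whereas PCR detects sequence anywhere in the genome. Duplicates and arm controls cannot expose this, and one distal control can miss it.

Run all 18 on 1AL1 (0.17) and 1AL3, and assign them like this:

- Presence in both means the centromere to 0.17.
- Presence in 1AL3 alone means 0.17–0.61.
- Absence from both means 0.61–1.00, whatever 1AL6 shows.

Include several well-spaced distal markers and check that losses nest: anything missing from a longer arm must be missing from every shorter one. Drop any line that repeatedly violates this as a boundary, then look for broad agreement with linkage positions. Don't make your five a sub-bin, since they may be scattered.

The evidence on 1AL6 is thin, and translocation is only a proposed explanation. Running it beside 1AL3 will show how your seed lot behaves.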